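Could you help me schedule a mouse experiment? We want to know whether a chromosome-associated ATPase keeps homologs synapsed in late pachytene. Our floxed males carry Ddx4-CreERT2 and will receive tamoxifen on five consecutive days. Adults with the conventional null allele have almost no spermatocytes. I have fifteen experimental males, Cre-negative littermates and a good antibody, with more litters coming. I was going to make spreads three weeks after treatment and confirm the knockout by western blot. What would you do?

Start with a closely spaced time course, collecting three males and treated littermates at each of days 0, 2, 4, 6 and 8 after the last dose. If you cannot spare them all, keep the first three dates. The ATPase may disappear within days from cells already in meiosis. Should those cells die with no replacements arriving, spreads at three weeks would mostly show cells that escaped deletion, with misleadingly normal synapsis.

Then work through the samples in this order.

1. Section one testis per mouse. Stage tubules with peanut agglutinin, identify mid-to-late pachytene cells by SYCP3 and H1t, and count your targets per cross-section. Add TUNEL to see where death occurs. Spreads supply only proportions, so they cannot do this job.

2. Co-stain for the ATPase, scoring zygotene and pachytene separately. Your western cannot distinguish less protein per cell from fewer cells.

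3. Calculate usable yield = late pachytene cells per tubule × their ATPase-negative fraction. Take the earliest day with a negative majority and counts near the littermates' values. Accept some positive cells, since holding out for complete depletion could leave little to spread.

4. Look for selection. If pachytene counts and the pachytene negative fraction both decline while zygotene cells stay negative, suspect death or an upstream block. This pattern alone does not prove arrest. Efficiency varies, so stain every mouse in the main experiment too.

5. Date the protein loss. Pachytene takes about a week, so late pachytene cells on day 2 left zygotene before injections finished. If day 0 zygotene cells still have the ATPase and normal RPA2 foci, later defects probably reflect failed maintenance of synapsis, which is your question.

Provisionally plan around day 2, but that estimate comes from a single gene and few animals. Extend the series if your counts remain steady and depletion is still rising.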